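Living systems keep replacing things and catching up, so a difference can vanish while I wait to measure it. I have been reading about two examples.

When a gene needed by mouse sperm precursors is deleted, its protein can go within days. The deficient cells then die, and probably aren't replaced. A late collection mostly contains cells that escaped deletion, which makes the defect look mild.

With T cell receptors, nothing has to die. The stronger receptor induces more of an activation marker at four hours, but the marker approaches a ceiling overnight and the weaker one draws level. Either way, the late sample understates the contrast.

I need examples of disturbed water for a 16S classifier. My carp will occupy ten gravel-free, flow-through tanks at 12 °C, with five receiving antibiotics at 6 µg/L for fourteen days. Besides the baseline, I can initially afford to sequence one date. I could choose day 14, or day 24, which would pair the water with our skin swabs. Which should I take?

The second choice leaves ten days with nothing sustaining the response and plenty of opportunity to erase it. My shifted bacteria would probably be washed away, much as the deficient cells drop out of the testis, and my groups would converge like the two receptors. I could end up training on accidental differences between tanks.

I'll take day 14. Water can resemble controls after a week of washout even when skin is still altered, so the swabs can't vouch for it. I won't copy the T cell remedy of reading very early, because a low dose can take the full fortnight to show. I'll confirm divergence from day 14 controls before labelling anything disturbed. I'll also freeze day 24 filters, which will get that label later only if they differ from their own day's controls.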